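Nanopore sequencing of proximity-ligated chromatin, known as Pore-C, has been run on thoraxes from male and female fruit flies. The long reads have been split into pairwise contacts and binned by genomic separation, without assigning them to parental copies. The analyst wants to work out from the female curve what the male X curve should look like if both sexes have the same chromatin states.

Ligation records proximity whichever sequencer reads it. At separation s, paired female homologs contribute within-copy contacts C(s) and between-copy contacts T(s), so P = C + T. Writing f = T/P gives C = (1 − f)P.

A lone chromosome has its own curve, U. Define the refolding factor R = U/C, so that U = (1 − f)PR. Its log-log slope is therefore:

b(unpaired) = b(paired) + d log(1 − f)/d log s + d log R/d log s.

Because f grows with separation, the middle term is negative. Subtraction alone assumes R = 1 and thus predicts steeper decay. Yet simulations with fixed chromatin states predict shallower decay, so the last term must outweigh it, probably because the lone fibre is more flexible. Matching coverage cannot remove that term, and phasing cannot reveal it.

To estimate it, simulate identical state-labelled polymers tethered together and then separated, letting both refold. Fit each over roughly 50–375 kb and add the unpaired-minus-paired difference to the female slope. Only one model supports this, with flexibility inferred, so check the prediction in inactive male X chromatin.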